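Dear colleague,

Across the top of a fruit fly's brain runs an arch of tissue that is thicker in males. It ignores the traditional anatomical borders, so measuring the standard compartments mixes it with tissue that hardly differs between the sexes. A striking change in one part becomes a trifle once pooled with its surroundings.

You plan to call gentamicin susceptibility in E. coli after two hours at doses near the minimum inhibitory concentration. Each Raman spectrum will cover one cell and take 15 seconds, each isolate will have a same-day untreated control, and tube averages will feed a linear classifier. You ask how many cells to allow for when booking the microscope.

Your tube average is a compartment too, drawn around cells regardless of their behaviour. Roughly half will look untreated, like the tissue around the arch. Worse than in the fly, the responders oppose each other, some gaining nucleic-acid signal and losing protein signal, others doing the reverse. Extra hours would buy a more precise estimate of a largely cancelled shift, and susceptible isolates could still pass as resistant.

Settle the analysis before booking. Subtract the matched control mean from every cell, classify each with a radial-kernel support vector machine trained on untreated and inhibited susceptible cells, and take the majority. The model must be nonlinear because responders flank the unchanged cells. Five treated cells and five controls can then suffice, or two and a half minutes of acquisition. Collect more in a pilot, and subsample both groups to find the number your instrument needs.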